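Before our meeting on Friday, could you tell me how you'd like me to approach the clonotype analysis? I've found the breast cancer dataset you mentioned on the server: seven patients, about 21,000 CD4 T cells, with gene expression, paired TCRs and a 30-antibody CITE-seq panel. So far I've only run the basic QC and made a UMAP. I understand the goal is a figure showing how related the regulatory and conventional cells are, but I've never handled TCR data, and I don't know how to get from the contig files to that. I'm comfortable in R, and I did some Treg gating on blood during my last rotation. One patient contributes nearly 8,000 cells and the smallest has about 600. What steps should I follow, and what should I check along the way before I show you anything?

Work patient by patient, and settle the cell labels before calculating any overlap.

Load the filtered contig files with scRepertoire, keep productive chains, and join them to the Seurat object with combineTCR and combineExpression. Check that barcode prefixes match; well over half the cells should usually get a TCR. Define clones within each patient by paired alpha and beta CDR3 nucleotide sequence, and remove doublets and cells with two betas.

Drop TCR genes from the variable features before clustering. Label Tregs by cluster using FOXP3, IL2RA, IKZF2, CTLA4 and CCR8, with CD25 and CD127 protein as support. Don't reuse your blood gate: in breast tumors, CD25+ CD127+ cells can be Treg-like, and calling them conventional can inflate sharing. Keep them as a third group, even if they cluster with Tregs, and check their markers against CD127-low Tregs and CD25-negative conventional cells. Flag CD25+ cells with little FOXP3 and high CXCL13 as uncertain.

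Then calculate Morisita-Horn overlap for all three pairs per patient, with shuffled labels as the fully mixed reference and random halves of each population showing the sampling ceiling. Repeat with downsampling to equal numbers so depth doesn't drive the differences, and flag any group under about 100 cells. Identical clones across patients suggest contamination.

For Friday, bring a table of cells, TCR recovery and shared clones per patient (including clones in all three groups), a marker dot plot, and each overlap plotted as one point per patient. Pool groups only as a sensitivity check. Low overlap is a perfectly good result, and one patient done carefully is enough to start.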